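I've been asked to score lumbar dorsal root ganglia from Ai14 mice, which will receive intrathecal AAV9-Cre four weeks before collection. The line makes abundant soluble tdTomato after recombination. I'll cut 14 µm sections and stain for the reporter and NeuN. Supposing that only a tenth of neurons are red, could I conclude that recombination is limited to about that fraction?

I'd be inferring absence from a lack of protein signal after viral delivery, which gives me pause. With intrathecally delivered, tagged GluCl, expressing neurons can be too faint to score even with antibodies, probably because little of the channel fusion builds up. That job calls for counting mRNA by in situ hybridisation.

But cells only go missing that way if the counted protein is scarce in them. Mine is plentiful, soluble and made from the mouse's own genome. Once Cre removes the stop cassette, brightness no longer depends on how strongly the vector expresses.

So a tenth red would mean about a tenth recombined in those ganglia. I'll stain as usual and divide tdTomato-positive neurons by all NeuN-positive neurons scored.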